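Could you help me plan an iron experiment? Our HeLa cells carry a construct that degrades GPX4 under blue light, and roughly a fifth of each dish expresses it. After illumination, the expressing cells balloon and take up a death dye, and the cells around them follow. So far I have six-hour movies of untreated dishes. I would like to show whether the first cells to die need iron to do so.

Use 2,2′-bipyridyl, which crosses membranes. The customary chelator, deferoxamine, enters poorly, so it can stop spread while the expressing cells die anyway, probably using their internal iron. Hours of pretreatment do not fix that.

1. Dilute 100 mM bipyridyl in DMSO to 100 µM, with 0.1% DMSO as your control. Try adding it 30–60 minutes before illumination, and leave it in.
2. Mark the expressing cells beforehand, because their tag is degraded too.
3. Plot percent death over time separately for them and their neighbors, then compare areas under the curves. Rescue of expressing cells supports iron dependence.
4. Since bipyridyl binds other metals, corroborate with 3–5 µM ferrostatin-1, also added before light.
5. Confirm that GPX4 still disappears under chelation, that cells tolerate bipyridyl in darkness, and that light spares cells whose construct lacks the degron.

Evidence for the chelator difference is thin and reports are mixed, so check it with a parallel 100 µM deferoxamine dish.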